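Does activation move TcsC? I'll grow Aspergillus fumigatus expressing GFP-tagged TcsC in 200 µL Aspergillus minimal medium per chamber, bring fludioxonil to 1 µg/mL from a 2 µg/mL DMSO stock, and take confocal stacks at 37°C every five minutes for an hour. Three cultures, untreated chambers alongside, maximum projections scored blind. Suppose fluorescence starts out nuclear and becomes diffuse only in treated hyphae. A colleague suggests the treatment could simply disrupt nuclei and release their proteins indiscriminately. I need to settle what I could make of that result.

I'll check what actually enters the chamber. Going from 2 to 1 µg/mL is only a twofold dilution, so 200 µL of medium needs 200 µL of stock. That makes 50% DMSO, roughly 7 M, against the usual 1% or less.

That much solvent would draw water out within seconds, then permeabilise membranes and disturb proteins, probably before my first five-minute interval ends. Fludioxonil-driven swelling develops more slowly, so solvent injury would get there first. Nuclear proteins could leak indiscriminately, and any surviving signalling would be responding to a huge osmotic shock in the very pathway I am studying. Untreated chambers receive neither drug nor solvent, so they cannot separate these effects.

My colleague is therefore probably right, with DMSO as the culprit, and I could not attribute the diffuse signal to TcsC activation. I'll check whether the stock was really meant to be 2 mg/mL. If it is as written, I'll instead add 1 µL of a 200 µg/mL stock, giving about 0.5% DMSO, and include matched vehicle chambers and a soluble red nuclear marker. TcsC leaving only with the drug, while that marker stays nuclear, would support specific relocation.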